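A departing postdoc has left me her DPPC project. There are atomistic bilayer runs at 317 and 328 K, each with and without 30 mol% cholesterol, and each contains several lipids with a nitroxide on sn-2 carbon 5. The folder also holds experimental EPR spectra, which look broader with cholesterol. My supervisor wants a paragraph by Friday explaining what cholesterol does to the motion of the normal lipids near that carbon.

I need two answers: how restricted the segment is, and how quickly it relaxes within that range. My starting expectation is considerably higher host order with about the same correlation time, even if the nitroxide takes twice as long.

Assigning the label's slowdown to its neighbours would thus overstate the effect. Nor can I calculate time from order with a wobbling-in-a-cone model at fixed diffusion. That makes a narrower cone relax sooner, whereas slower diffusion can cancel the gain.

First, I will define comparable unit axes u. The probe's is the normalized cross product of its two N–C bonds. The host's comes likewise from the two C–H bonds at sn-2 carbon 5. One C–H bond alone tracks different motion and could suggest a speed-up.

Second, I will calculate C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, averaging over molecules and starting times.

Third, and most important, I will fit each curve to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², letting order and times vary independently. S gives the order, and wτ1 + (1 − w)τ2 gives the effective time. A curve without a plateau needs more sampling.

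Fourth, I will set probe beside host for every temperature and composition. Their order may agree closely even though the probe is several times slower. That gap can widen with cholesterol, so one conversion factor will not do.

Fifth, I will predict spectra, adding probes until the line shape settles, and compare them with hers. This validates only the probe. Host times need independent evidence, such as NMR relaxation.

My expectation rests on narrow evidence without error bars, and other labs report mixed results, so I must check it here. I will also confirm that the bilayers stayed fluid, since it does not cover gels. My paragraph will claim no mechanism and will not generalize to chain-end or cholestane labels.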